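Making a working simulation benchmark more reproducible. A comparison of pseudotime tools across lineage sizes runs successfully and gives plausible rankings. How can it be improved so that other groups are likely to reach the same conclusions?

The biggest gain is showing that the rankings survive choices another group would make differently, especially the simulator. Package the working version first, then test that.

- Put everything in a Snakemake or Nextflow workflow with containers, pinned versions and recorded seeds. Archive the counts, true trees and per-run scores with a DOI.
- Generate about 20 independent datasets per condition, run every tool on the same ones, and report paired differences with bootstrap intervals. Call unresolved differences ties.
- Repeat the main comparison with a second, differently constructed simulator and a few real datasets with known time points.
- Vary lineage size at both fixed total cells and fixed cells per branch, so that complexity is separated from sampling density.
- Check that expression distance still tracks true distance at each size in both simulators. In Splatter's paths mode, non-adjacent branches can drift close together as forks are added, which penalises some tools more than others. Base the main ranking on well-separated trees and report the rest separately.
- Give tools equal root information and tuning budgets, tune on separate datasets, and report defaults too.
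- Score ordering, branch assignment and topology separately, with a simple baseline and a stated rule for crashes and timeouts.

If computing time is tight, prioritise replicates and the second simulator at three lineage sizes. Finally, ask a colleague to reproduce one figure on a clean machine using only the README. A ten-minute example with expected outputs makes it much likelier that other groups will try.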